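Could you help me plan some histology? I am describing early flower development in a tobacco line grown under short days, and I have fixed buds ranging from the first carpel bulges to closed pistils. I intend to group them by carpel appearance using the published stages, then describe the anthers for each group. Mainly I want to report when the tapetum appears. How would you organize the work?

Make the individual bud your unit. Carpels close so slowly that the inner tapetum arrives roughly two days before fusion, so an "unfused" group would mix anthers with and without it, whatever the published stages imply.

Section both organs in every bud, and record fusion, inner tapetum and outer tapetum separately. Measure pistil length, from sections below 3 mm, and plot each feature against it. Keep buds that fit two stages. Report the length range over which each layer appears, since the two-day figure comes from one cultivar and yours may differ.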